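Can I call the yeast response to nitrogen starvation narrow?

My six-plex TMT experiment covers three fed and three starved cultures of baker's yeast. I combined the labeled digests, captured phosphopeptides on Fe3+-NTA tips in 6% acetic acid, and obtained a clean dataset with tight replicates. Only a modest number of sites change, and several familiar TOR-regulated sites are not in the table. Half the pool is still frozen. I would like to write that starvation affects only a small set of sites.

That conclusion would treat sites you may never have captured as sites that did not respond. TMT leaves the phosphate intact, yet labeled phosphopeptides can pass through Fe3+-NTA and TiO2 in buffers that serve unlabeled samples well. Even 6% acetic acid can be too stringent for your tips. Tight replicates offer no protection, because fed and starved versions of a peptide are lost together.

Repeat the enrichment with gentler loading, and measure what escapes.

1. Make 0.5% acetic acid by diluting 250 µL of glacial acid to 50 mL with water. Add no acetonitrile, and confirm that the pH is close to 3.0. This is the change that matters most.
2. Take two equal, desalted pilot portions of the frozen pool. Dissolve one in the new buffer and one in 6% acetic acid.
3. Equilibrate two charged tips with the matching buffers and load them, collecting the flow-throughs.
4. Wash each with 1% trifluoroacetic acid in 80% acetonitrile and then 0.5% acetic acid. Collect these too.
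5. Elute with 200 mM ammonium dihydrogen phosphate, then desalt.
6. Combine each tip's flow-through and washes, dry and desalt them, and enrich again using 0.5% acetic acid.
7. Compare the first eluates for phosphopeptide number, specificity and precursor areas of peptides found in both. Estimate each peptide's recovery as E/(E+F), with E its first-eluate area and F its second-eluate area.
8. That fraction flatters recovery by ignoring peptides that bind neither time. For an absolute value, compare TMT-labeled standards introduced before and after enrichment.
9. Scale your customary input by unlabeled recovery over labeled recovery, and rerun with the better buffer.

This advice derives from human digests on homemade silica tips, so your pilot must establish the gain in yeast. Do not apply the recipe to TiO2. Even after the rerun, describe absent sites as unmeasured.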